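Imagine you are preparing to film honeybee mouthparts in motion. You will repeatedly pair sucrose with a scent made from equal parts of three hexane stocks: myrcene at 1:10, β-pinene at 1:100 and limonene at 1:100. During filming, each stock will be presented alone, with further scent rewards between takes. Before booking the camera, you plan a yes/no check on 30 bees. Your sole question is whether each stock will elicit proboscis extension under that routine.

Question 1: When would testing these stocks at their training dilutions mislead you, and does that apply here?

Answer: It would mislead you if you read similar response rates as evidence that the compounds had been learnt equally from the outset. Training favours the most concentrated member of this trio. That shows when testing starts at 1:1000, where only the dominant compound rivals the whole scent, and it disappears in subsequent tests at 1:100 and 1:10. Here, though, you only need to know whether the stocks make repeatedly rewarded bees extend. Presenting those stocks measures that directly, and a 1:1000 round would describe stimuli you will never film.

Question 2: How should you carry out the check?

Answer: Load filter paper with 5 µl of the scent. Give each bee 6 seconds of odour, with 1 M sucrose for the second half. Do this three times, ten minutes apart, and once more the following morning. Next, present each stock without sucrose, shuffling the order between bees. Separate the presentations with scent trials rewarded for 0.5–1 second, and keep the same schedule for filming. Record extension or no extension every time. For each stock, calculate responders divided by bees tested, with a confidence interval. To see whether any stock lags behind the scent, use McNemar tests at 0.05/3 among bees that respond to the scent throughout.

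Question 3: Suppose most bees extend to every stock, about as often as to the full scent. What should you conclude?

Answer: Take the result at face value. Each stock elicits extension at its working strength after repeated rewards with the scent. That statement requires no ranking of the bees' memories, and it is all the filming depends on. Book the camera and use all three stocks without further dilution.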